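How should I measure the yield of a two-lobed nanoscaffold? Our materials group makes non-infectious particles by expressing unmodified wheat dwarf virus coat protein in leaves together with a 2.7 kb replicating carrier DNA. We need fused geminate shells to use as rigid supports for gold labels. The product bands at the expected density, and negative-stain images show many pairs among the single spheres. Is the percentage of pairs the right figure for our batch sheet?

Your carrier DNA is full genome length, and the coat protein is supplied separately. In that combination, even wild-type protein makes "doubles", two distinct isometric shells probably tethered by DNA. They appear to come apart readily, and counting them would overstate your yield of fused supports. The gradient cannot exclude them, because density mainly follows the ratio of protein to DNA.

Look at where the lobes meet. Accept a particle as geminate (G) only when a straight dividing line spans its whole width. Two rounded outlines lacking that line make a double (D). Count singles (I), and list uncertain objects separately. Fix these criteria first, prepare batches identically and score coded images.

Put G/(G + D + I) on the batch sheet, along with G/(G + D), the share of pairs that are fused. This counting scheme has not been validated, so compare two-dimensional class averages with a known geminate structure if the contacts are unclear.

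I would not rely on half-length DNA as a check. Yours is a mastrevirus protein, which may give no recoverable particles with it.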